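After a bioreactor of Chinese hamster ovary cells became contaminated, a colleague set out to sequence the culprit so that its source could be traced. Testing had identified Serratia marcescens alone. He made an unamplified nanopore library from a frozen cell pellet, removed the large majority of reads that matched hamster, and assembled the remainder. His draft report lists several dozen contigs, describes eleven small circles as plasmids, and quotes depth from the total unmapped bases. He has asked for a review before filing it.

Native Serratia DNA carries 6-methyladenine at Dam sites, a pattern that hamster DNA lacks and that nanopore signal reveals on individual reads without a bacterial reference. The draft instead treats every unmapped read as bacterial. Hamster repeats also escape mapping, so they could explain both the fragmentation and several of the circles, and the quoted depth is probably too high.

I recommend repeating the basecalling with a 6mA model and preserving the MM and ML tags. For every read, tally Dam sites with probabilities above 0.8 and below 0.2. Accept an unmapped read if the tallies total at least three and the high calls make up at least half. As this rule is not validated, adjust it against the hamster-mapped reads, nearly all of which should fail. Recalculate depth from accepted bases and reassemble.

Report a circle as a plasmid only if its reads are methylated and it matches no hamster repeat. Follow up vanished circles in the excluded reads and by PCR, since real plasmids with few sites can drop out. Comparing with the original assembly and an equally sized random draw of unmapped reads will show whether selection helped.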